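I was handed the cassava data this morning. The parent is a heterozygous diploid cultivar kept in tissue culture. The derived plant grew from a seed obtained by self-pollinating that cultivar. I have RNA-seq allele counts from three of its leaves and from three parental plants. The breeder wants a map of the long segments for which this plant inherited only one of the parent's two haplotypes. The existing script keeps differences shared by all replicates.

My first question is whether these replicates could truly differ for the events I am mapping. They could if I were looking for deletions that arose during mutagenesis or shoot multiplication. Plantlets and organs can then contain different lineages, and an agreement filter can throw out even a common deletion. I would have to compare each sample with the parent separately and survey many plants and tissues.

But this plant came from a selfed seed, and the breeder is asking what it inherited. Those segments were settled at fertilization, in the single cell from which all three leaves descend. Every leaf must carry them, so the existing script suits the job.

Here is what I will do.

1. I will take sites that are heterozygous in every parental sample, requiring depth above 10 and more than five reads for each allele.

2. I will keep the sites adequately covered in all three leaves, treating low coverage as missing information.

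3. I will call a site homozygous when all three leaves show only the same allele, allowing for occasional sequencing errors.

4. I will plot these calls along the chromosomes and join runs across neighboring genes. Comparing parental samples with one another, before the heterozygosity filter, will show how often expression noise produces such runs. One selfing makes about half of the heterozygous sites homozygous on average, so I expect long blocks.

5. I will sequence a couple of sites in genomic DNA for each block the breeder intends to use, with the parent as a control, because allele-specific expression can mimic homozygosity.

6. I will deliver one consensus map, marking the boundaries as approximate. Regions that are unexpressed or already homozygous in the parent will be labeled uninformative.

I can run the script as it stands.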